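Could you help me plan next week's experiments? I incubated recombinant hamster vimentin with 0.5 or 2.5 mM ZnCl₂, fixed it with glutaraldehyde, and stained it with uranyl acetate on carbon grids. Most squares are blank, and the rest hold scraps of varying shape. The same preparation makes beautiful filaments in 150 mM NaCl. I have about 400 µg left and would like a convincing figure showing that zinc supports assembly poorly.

Hold off on that conclusion, because zinc can produce thick vimentin bundles that fixed grids largely miss. Loss during grid preparation is the probable cause, though unproven.

Start by assembling the protein on the slide you will image, with no washing. Mix 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, and 0.1 mM DTT with 5 µL of either 1 or 5 mM ZnCl₂. Keep it moist under a coverslip for 15 minutes at room temperature, then look for long fibres by differential interference contrast, beginning at low magnification. Run protein alone, zinc alone and NaCl alongside. The NaCl slide should look blank, so keep your TEM panel for those filaments.

Next, spin duplicate reactions at 100,000 × g for 30 minutes and check by gel whether the vimentin pellets.

Finally, repeat the slides with FITC-labelled and unlabelled vimentin at 1:4, using confocal fluorescence to confirm that the fibres are protein. Make no claims about cells, where free zinc is far lower.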